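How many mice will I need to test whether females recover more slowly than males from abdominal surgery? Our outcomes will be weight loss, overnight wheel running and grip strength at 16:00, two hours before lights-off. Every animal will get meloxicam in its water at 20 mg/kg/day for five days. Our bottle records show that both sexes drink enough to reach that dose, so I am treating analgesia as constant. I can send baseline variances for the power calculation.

Replace the analgesic regimen with your veterinarian before calculating numbers. Five days at that dose can injure the gut and cause serious illness, especially in females, creating the very sex difference you seek. Treatment may also reduce grip and running.

Nor does target intake mean constant exposure. Mice drink mostly overnight, and meloxicam's half-life is about 2.3 hours. Ten hours without drinking leaves 0.5^(10 ÷ 2.3), or about 5%, so your afternoon test will probably fall below the estimated therapeutic range. Whether relief actually lapses is unproven, but increasing the dose risks further injury.

Consider carprofen, confirm its efficacy for your operation, and cover surgery and early recovery separately. Pilot it in both sexes, sampling plasma as the dark and light phases end, early and late in treatment, and examining stomach and small-intestine histology.

Include treated, unoperated males and females. Then use the pilot's variances and the smallest difference you care about to power the sex-by-surgery interaction, which helps separate recovery from each sex's response to the drug.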